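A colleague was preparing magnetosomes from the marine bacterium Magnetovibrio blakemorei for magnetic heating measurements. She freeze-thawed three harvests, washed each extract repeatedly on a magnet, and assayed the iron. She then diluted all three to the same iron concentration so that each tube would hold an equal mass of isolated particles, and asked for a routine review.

Equal iron may not mean equal free magnetosomes. Unbroken cells also collect on the magnet, carrying trapped crystals and plenty of other iron. If a tenth remain whole, the calculated excess can reach roughly 25–45%, although this species may differ. Count cells before and after disruption with a permeant DNA stain, and search each product across many low-magnification electron microscopy fields. Wherever cells remain, sonicate in pulses on ice and purify again, because further washing alone may leave them behind. Then repeat the assay and make the dilutions.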